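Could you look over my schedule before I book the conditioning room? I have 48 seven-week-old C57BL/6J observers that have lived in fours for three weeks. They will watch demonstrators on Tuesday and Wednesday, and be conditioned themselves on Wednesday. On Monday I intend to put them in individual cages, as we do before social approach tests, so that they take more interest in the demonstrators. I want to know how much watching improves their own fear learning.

Drop Monday's move to individual cages. Although brief isolation is used to raise social motivation, C57BL/6J observers isolated from 24 hours before observation freeze less during their own conditioning. Watching can roughly double freezing late in conditioning, and you risk losing part of that gain. Here is the schedule I would use.

1. Keep the existing foursomes, housed apart from demonstrators. Assign cages to watch paired tones and shocks, tones only, or unpaired tones and shocks. The last condition measures nonassociative freezing. Pilot the conditioning shock in other mice to avoid a ceiling.
2. On Monday, 24 hours before starting, transfer each foursome together to a clean cage.
3. On Tuesday, prime every observer, including controls, with five minutes in the chamber and one unsignaled shock of 0.5 mA for two seconds.
4. Let observers watch two demonstrators. The paired condition has ten 30-second tones, one every 120 seconds, each ending with a shock. Leave waiting mice outside the room, since they can learn from distress calls.
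5. Return everyone to their usual cagemates for Tuesday night. Nobody has established whether isolation before or between sessions does the damage, so avoid both.
6. On Wednesday, repeat the observation. Hold each observer alone in a clean cage for about 15 minutes, then give five tone-only trials and five pairings.
7. Calculate freezing as 100 × immobile seconds ÷ scored seconds, using 30 seconds for tones and 28 preshock seconds for pairings. Compare conditions on trials 1–6 for socially acquired fear and trials 7–10 for direct acquisition. Your boost is the paired group's excess over tone-only controls.

The support for this housing advice is limited, and isolation might affect conditioning generally. If you need to know its cost, run grouped and isolated mice with and without observation, and test the interaction.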